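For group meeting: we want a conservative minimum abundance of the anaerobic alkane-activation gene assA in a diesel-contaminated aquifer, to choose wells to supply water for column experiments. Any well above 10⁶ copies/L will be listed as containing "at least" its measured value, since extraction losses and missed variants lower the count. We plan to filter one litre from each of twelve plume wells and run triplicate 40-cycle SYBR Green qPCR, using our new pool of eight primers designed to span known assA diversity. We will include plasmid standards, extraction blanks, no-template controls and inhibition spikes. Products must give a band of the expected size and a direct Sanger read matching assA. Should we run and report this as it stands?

Extraction losses and missed variants do lower the count, but "at least" also requires that nothing raises it by more. Your blanks cover contamination, and the spikes cover inhibition, which would usually lower it anyway. The remaining question is whether fluorescence means the same thing in your samples and standards.

The standards contain one clean target, whereas the wells contain a complex DNA mixture, probably including related glycyl-radical enzyme genes. Eight new primers offer many pairings for off-target amplification, and SYBR Green counts every double-stranded product. No-template controls reveal primer dimers, but cannot reveal products that need aquifer DNA to form.

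Would the band and Sanger read close that gap? They show that assA amplified and probably dominates the readable product. However, a faint smear can hold substantial DNA, and a sequencing primer reads only molecules carrying its site, so products from other primer pairs can go unseen. Both checks could pass while part of the signal at the threshold cycle comes from something else.

The calibration can err in the same direction. If your plasmid is supercoiled, it may amplify late relative to fragmented environmental DNA, and a two-cycle delay would inflate every result about fourfold. Neither bias has been measured, so you cannot assume that losses outweigh them, particularly near 10⁶ copies/L.

I would therefore run the survey but drop the "at least" wording. Use linearised standards, and before choosing wells, sequence the total products from the candidates, without band selection and stopped near the threshold cycle, to check that most of the amplified DNA is assA. Choose among the wells that pass, and report their values as qPCR estimates of assA abundance.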